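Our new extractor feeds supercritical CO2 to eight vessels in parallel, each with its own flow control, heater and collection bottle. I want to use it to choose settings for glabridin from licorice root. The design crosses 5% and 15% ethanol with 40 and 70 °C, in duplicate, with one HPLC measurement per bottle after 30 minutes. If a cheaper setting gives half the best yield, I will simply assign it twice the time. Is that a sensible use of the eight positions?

Each bottle holds the sum of everything that has left its vessel, so it gives one point on a curve. Half the yield could come from a slow extraction that is still going or from one that has already levelled off. With plant powders, less ethanol or less heat can lower the plateau, and running vessels side by side doesn't change that. Different labs find different behaviour, including near catch-up, so have the screen check which applies to licorice.

Keep your crossed design, because modifier and temperature interact. Extend all eight positions to 60 minutes, and swap bottles at 10, 20, 30 and 45 minutes. Determine the glabridin mass in each bottle against standards, then draw a cumulative curve per gram of root for every vessel.

Judge each cheap setting by its own second half hour, even if the strongest has long since finished. Drop those that flatten low in favour of stronger ones. For those still gaining, count the measured late glabridin against the extra solvent and machine time. Choose the setting and stopping time that reach your required yield at the lowest measured cost.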